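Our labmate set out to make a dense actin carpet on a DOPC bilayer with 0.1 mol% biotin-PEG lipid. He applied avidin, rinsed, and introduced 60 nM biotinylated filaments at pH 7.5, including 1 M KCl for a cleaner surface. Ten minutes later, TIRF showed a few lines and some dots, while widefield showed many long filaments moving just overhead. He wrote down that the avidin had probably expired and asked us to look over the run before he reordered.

Perfectly good avidin can give these images. He assumed that salt would remove unwanted sticking and leave biotin capture untouched. However, attraction between positive avidin and negative actin is also what brings filaments within binding distance. With that attraction screened, they hover, or catch at one point and appear as dots. Avidin's sugars may hinder their approach, though this is only a hypothesis.

He should repeat the run with the same avidin at 50 mM KCl, where binding should be evident within minutes. He can keep the 60 nM additions, allow ten minutes each until density levels off, and rinse with five to ten chamber volumes of that buffer. If high salt is essential, he should use neutravidin.

His concern about cleanliness needs its own test, because a full carpet does not prove attachment through biotin. A second chamber should receive unbiotinylated filaments, and substantial retention there would also call for neutravidin. Since this guidance comes from mostly qualitative observations, he should compare both salts side by side and check retention in his final imaging buffer.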